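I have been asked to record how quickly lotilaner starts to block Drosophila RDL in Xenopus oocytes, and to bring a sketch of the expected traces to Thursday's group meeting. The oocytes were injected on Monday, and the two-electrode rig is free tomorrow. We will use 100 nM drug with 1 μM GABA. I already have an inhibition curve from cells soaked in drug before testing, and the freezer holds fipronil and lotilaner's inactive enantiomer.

Above all, I must deliver drug and GABA together to an oocyte that has never met the drug, and read that first pulse by itself. My instinct is to sketch an unchanged peak followed by deepening block, but an allosteric antagonist can increase current on first contact. Slow binding alone does not tell me the direction.

For lotilaner at these concentrations, I should draw a first peak near 130% of control, sagging to slightly above control at 30 seconds. Only the later peaks are inhibited, and they hold near 70%. My existing curve would predict roughly 30% remaining current, missing the rise and exaggerating early block.

At the rig, I will start with a GABA concentration-response curve to confirm that 1 μM is around EC10 or below. That limits desensitization and leaves room for the current to grow. Each fresh oocyte then gets five 30-second GABA pulses at one-minute intervals. If that baseline is stable, I will give two to five pulses of drug plus GABA on the same schedule.

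I need both the peak and the end-of-pulse current, each calculated as 100 × test current / corresponding current in the last control pulse. I will keep the pulses separate, since averaging 130 and 70 would suggest that nothing happened.

Other oocytes get the controls. Fipronil, my open-channel blocker, should inhibit from the first pulse, and the inactive enantiomer should stay within about 10% of control. I will check its chiral purity, because traces of active compound matter at high doses. Potency belongs in separate cells, with about 75 seconds of preincubation per concentration and GABA near EC50.

On Thursday I should say that the evidence for the overshoot is narrow, covering this drug and receptor at one pair of concentrations. Other conditions need their own test. I would not expect it after preincubation or claim that it happens in treated parasites.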